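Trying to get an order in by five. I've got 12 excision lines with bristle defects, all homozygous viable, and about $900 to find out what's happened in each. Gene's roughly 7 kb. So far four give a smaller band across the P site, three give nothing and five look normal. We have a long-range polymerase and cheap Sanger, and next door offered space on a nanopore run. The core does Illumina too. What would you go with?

I'd use long-range PCR and the nanopore run, which should come in well under $900.

1. Order primers spanning the whole gene and promoter, plus pairs about 2, 5 and 10 kb either side of the P site, outward-facing P-end primers and cleanup beads. Ask next door now whether you need barcodes.
2. Sanger the four smaller bands for their breakpoints.
3. Try the wider and P-end primers on the three blanks, which probably lost a primer site or retain P sequence. Include a control amplicon.
4. Nanopore those products and whole-gene amplicons from the five normal lines and the parental stock. Cover at least 2 kb either side of the P site too, since a line with a clean site can carry a tiny indel 1 to 2 kb away. Confirm changes absent from the parent by Sanger on a fresh PCR.

Save the remaining money for roughly 30x whole-genome sequencing of anything unresolved, using nanopore for rearrangements or Illumina for small changes elsewhere.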